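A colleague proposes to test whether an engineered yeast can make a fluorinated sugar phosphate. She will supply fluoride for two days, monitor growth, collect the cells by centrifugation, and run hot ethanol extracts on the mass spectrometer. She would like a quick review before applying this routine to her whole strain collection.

The plan needs a supernatant sample beside every extract. When engineered *Pseudomonas putida* is fed fluoride, its sugar phosphate 5′-FDRP is recovered mainly from the medium, with next to none from the cells. Fluoride compromises that bacterium's membranes without necessarily disturbing growth, and leakage probably supplies part of the outside pool. Yeast may show the same distribution, in which case her routine would throw away the evidence of success.

She should begin with a few strains, sampling before fluoride, a few hours afterward, and on each following day. For every sample, she should measure the cleared medium, one cell wash, and the extract, using low-concentration standards and spikes to correct for recovery. Dividing the amount in the medium by the sum of all three, on the same culture-volume basis, gives the fraction outside. For an extract too weak to quantify, using the quantification limit gives a minimum for that fraction.

I recommend holding the full collection until this small run shows her where the product is.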